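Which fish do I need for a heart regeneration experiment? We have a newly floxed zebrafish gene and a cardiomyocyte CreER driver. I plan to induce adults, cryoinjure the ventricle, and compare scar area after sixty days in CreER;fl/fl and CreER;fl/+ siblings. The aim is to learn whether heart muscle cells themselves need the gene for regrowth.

You also need Cre-negative fl/fl and fl/+ siblings, treated and injured identically. Stain uninjured hearts of each genotype for the protein, since finding RNA does not show that protein is made.

In mice, a floxed Lhx5 allele causes null-like brain defects with no Cre present. Whether your fish allele is impaired is an open question, and your two groups cannot distinguish that from an effect of cardiomyocyte deletion.

If Cre-negative homozygotes have normal protein and regrowth, credit extra scarring to the deletion. If they scar like the conditional mutants, give up the cardiomyocyte-specific interpretation.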